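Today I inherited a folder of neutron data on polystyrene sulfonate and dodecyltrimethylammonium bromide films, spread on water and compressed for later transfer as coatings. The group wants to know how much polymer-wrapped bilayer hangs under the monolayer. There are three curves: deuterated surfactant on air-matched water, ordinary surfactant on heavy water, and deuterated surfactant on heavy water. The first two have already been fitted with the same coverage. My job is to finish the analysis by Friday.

A rushed answer would give one coverage for three films that may not have the same amount underneath. Swapping isotopes can shift assembly, and a consistent pair does not guarantee the remaining curve. In related films, substantial coverage can become undetectable when surfactant and water are both deuterated. Neither direction nor size is established for my mixture, so I have to check.

First, I'll simulate each curve from zero to well over the inherited coverage. My starting point for the doubly deuterated sample is the monolayer with its bound polymer. Both the bilayer and its lower polymer coat come out.

Second, I'll calculate layer scattering length densities, Σφᵢρᵢ, multiplying each component's volume fraction by its own value and accounting for any exchangeable protons. Deuterated surfactant offers little contrast against heavy water, so I expect that sample to reveal patches chiefly through their polymer.

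Third, chains, headgroups and monolayer-bound polymer get one parameter set, constrained to equal numbers of heads and chains.

Fourth comes the deciding comparison. I'll run one fit with everything shared, and another in which the bilayer and lower polymer keep shared thicknesses but take separate volume fractions in each contrast, zero included. The second wins only if it is clearly better. Until then, I won't reshape the bound polymer to rescue an awkward curve.

Fifth, I'll total the surfactant using Γ = Σφd/(N_A V), with surfactant fraction φ, layer thickness d, Avogadro's number N_A and molecular volume V. I'll compare that with the air-matched result at Q = 0.01–0.03 Å⁻¹ and with this surfactant's own full-monolayer value. A surplus supports patches only for the composition measured.

On Friday, any zero goes down as no extended structures resolved. I'll request duplicate films and ellipsometry for each composition before blaming deuteration, since uneven preparation or wrongly assigned polymer could also contribute.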